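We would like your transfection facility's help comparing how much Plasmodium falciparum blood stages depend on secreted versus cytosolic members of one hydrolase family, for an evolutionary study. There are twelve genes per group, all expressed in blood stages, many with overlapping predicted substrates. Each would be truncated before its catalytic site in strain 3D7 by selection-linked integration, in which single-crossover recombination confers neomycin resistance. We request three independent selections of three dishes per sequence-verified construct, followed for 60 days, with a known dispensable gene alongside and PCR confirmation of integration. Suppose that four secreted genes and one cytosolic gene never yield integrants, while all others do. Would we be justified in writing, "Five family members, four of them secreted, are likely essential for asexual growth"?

The observation behind the proposed sentence is that no neomycin-resistant integrants grew. Growth requires recombination at the locus, enough resistance protein made from that gene's promoter, and survival of the truncation. Only the last concerns essentiality.

Sequence verification excludes faulty constructs, and three independent selections over 60 days make bad luck unlikely. The dispensable control shows that transfection and selection work, while PCR validates the lines recovered. Overlapping substrates could conceal important shared functions among the nineteen disrupted genes, but would not explain the five failures.

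Secretion raises a more specific concern, because a signal peptide could draw the resistance protein into the secretory pathway if separation from the fusion is inefficient. Eight successful secreted targets exclude a general block, although not a problem with particular fusions.

That leaves failures peculiar to a locus. Truncating before the catalytic site restricts the homology arm, which may be short or recombine poorly. Expression in blood stages also does not guarantee a promoter strong or sustained enough to confer resistance. Either problem would recur in every dish, leave the control gene unaffected and look exactly like lethality. The nineteen successes show that the method usually works, but a technical failure rate of about one in five would produce this entire result with no essential genes, and nothing here measures that rate. Possible redundancy within the family makes this alternative more credible, since it lowers the expectation that any single member is indispensable.

Nor would four of twelve against one of twelve establish greater dependence on secreted members, as a two-sided Fisher's exact test gives a probability of about 0.3.

The sentence would therefore not be justified. Run the screen, but report that "five genes, four encoding secreted proteins, could not be disrupted by this method." Then test those five by conditional knockout, reserving "essential" for those whose induced loss stops asexual growth.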